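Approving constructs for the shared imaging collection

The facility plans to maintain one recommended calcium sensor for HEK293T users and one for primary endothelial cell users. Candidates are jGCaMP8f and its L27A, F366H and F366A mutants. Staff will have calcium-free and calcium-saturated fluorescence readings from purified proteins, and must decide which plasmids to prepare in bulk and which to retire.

A sensor's calcium-free reading can depend on magnesium, which all these cells contain. In jGCaMP8f, 2 mM raises that reading enough to remove some three quarters of the range. L27A is similarly affected, and the F366 mutants much less so.

1. Base retirement decisions on readings in 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂ (pH 7.5, 20°C). Without magnesium, a valuable construct can appear redundant.
2. Match proteins at 0.5–1 μM, read, saturate with CaCl₂ at unchanged pH, and divide the final signal by the initial one. This gives comparable ranges for shortlisting.
3. Record saturated brightness, because range conceals that F366H is under half as bright as its parent.
4. Image the finalists, parent and GCaMP6f in both cell types with a physiological agonist and 2–10 μM ionomycin. F366H's severalfold advantage in HEK293T shrinks in HUVEC, where GCaMP6f responds more strongly. Whether that advantage stems from magnesium sensitivity, affinity, resting activation or pH sensitivity remains open.
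5. Prepare the best performer for each cell type in bulk, since one recommendation need not suit both.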